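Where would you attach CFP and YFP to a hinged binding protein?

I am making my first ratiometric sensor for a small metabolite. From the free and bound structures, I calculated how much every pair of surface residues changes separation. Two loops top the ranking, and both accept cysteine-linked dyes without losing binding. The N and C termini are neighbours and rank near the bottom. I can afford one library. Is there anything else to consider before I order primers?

**Best answer**

Most people insert at the top-ranked loops, but that ranking ignores both the size and the orientation of the labels. A site that accepts a dye may not accept a whole protein, and two insertions can hinder folding or closure. Meanwhile, FRET depends on the angle between fluorophores, so neighbouring termini can give a good signal, probably through rotation.

I would spend your library on the termini:

1. Fuse donor and acceptor to the ends of the intact protein.
2. Test every combination of native and circularly permuted versions to sample different angles. Five of each makes 25 constructs.
3. Take full spectra with and without ligand. Keep clones in which one peak reproducibly rises as the other falls.
4. Try three, five and seven residues in each linker independently.
5. Verify reversible FRET by donor lifetime, check competitors, and calibrate where the sensor will be used.

The evidence for this preference is narrow. If your termini are functionally essential or no clone responds, move to exposed loops distant from the pocket.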